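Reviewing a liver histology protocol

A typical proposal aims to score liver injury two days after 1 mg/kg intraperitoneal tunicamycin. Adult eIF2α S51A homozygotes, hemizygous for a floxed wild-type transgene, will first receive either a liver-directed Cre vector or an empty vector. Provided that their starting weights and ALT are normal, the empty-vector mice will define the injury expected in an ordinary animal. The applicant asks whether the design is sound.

Scores from this design would pass off severe injury as normal and could understate the phenotype. Even without Cre, these mice suffer extensive hepatocyte death and die within three days of this dose. Normal starting values cannot establish function under stress, and the transgene's plentiful mRNA adds little protein, which may explain the failure.

Report the empty-vector homozygotes separately as possible partial loss-of-function mutants, and first try sampling within 24 hours, with humane endpoints. Revise the protocol so that heterozygous carrier littermates, given empty vector and the same challenge, define the normal response.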